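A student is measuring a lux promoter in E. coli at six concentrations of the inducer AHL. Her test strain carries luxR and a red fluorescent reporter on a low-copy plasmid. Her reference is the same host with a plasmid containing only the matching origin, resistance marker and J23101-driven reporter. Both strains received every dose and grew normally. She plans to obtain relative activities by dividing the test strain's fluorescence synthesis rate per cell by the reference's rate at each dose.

**When does dosing a J23101 reference inflate relative activity?**

It can do so when the reference cells contain both LuxR and AHL, which together can repress J23101 and shrink the denominator.

**Does that apply to her cultures?**

It does not. Only her test strain carries luxR, and AHL alone is not known to repress J23101.

**How should she proceed?**

She should divide as planned. Using background-subtracted fluorescence F and optical density OD, she averages S = (dF/dt)/OD over exponential growth and reports S(test)/S(reference), stating that the reference had AHL but no LuxR.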